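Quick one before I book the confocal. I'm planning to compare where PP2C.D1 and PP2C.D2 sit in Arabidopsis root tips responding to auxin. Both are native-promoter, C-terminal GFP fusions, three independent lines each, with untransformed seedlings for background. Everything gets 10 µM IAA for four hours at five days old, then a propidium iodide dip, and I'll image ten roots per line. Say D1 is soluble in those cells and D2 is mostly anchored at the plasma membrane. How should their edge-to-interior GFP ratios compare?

D2 should have the higher ratio. A protein anchored at the plasma membrane will give a sharp outline along the propidium iodide wall signal with a dim interior, whereas soluble D1 will fill the cytoplasm and may enter the nucleus too.

What could blur that difference is the vacuole. In elongated cells it presses the cytoplasm into a layer too thin to resolve from the membrane, so even soluble GFP looks like a rim. But you're imaging root tips, where meristem cells have small vacuoles and plenty of cytoplasm to sample, and four hours of IAA won't turn those into mature, highly vacuolated cells. Take mid-cell sections of meristematic epidermis or cortex, use the propidium iodide to place the edge, and put the interior region in cytoplasm.

Auxin may change how much of either fusion is made, but overall brightness cancels in a within-cell ratio once you've subtracted the background from your untransformed seedlings and kept the signal below saturation. Ten roots from each of three lines should be ample for a contrast like this.

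So go ahead and book it. Expect D1 at around one or somewhat below, and D2 clearly above one and higher than D1 across the lines.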